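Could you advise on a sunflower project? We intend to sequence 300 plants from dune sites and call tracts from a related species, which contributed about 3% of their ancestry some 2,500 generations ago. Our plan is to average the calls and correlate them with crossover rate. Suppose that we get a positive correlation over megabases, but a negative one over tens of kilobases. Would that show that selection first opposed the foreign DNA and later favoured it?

It wouldn't be enough. Your map records the same answer, "no foreign ancestry", when a tract is absent and when it is overlooked. If two routes lead to one score, groups can differ merely in how often they take the unwanted route. In picture memory tests, rejecting a lookalike counts as noticing a change, but people also reject it when they fail to recall the original, which can reverse the ranking of picture categories.

For you, the unwanted route should be commonest where crossovers are frequent and tracts are short. Those regions would look depleted, and you might describe a second phase of selection that never occurred.

Your pattern can appear in Neanderthal maps, depending on the caller and posterior threshold. Uneven detection is the probable cause, though a true reversal isn't excluded. Those maps also match each other only weakly at tens to hundreds of kilobases, becoming consistent above several megabases. To see whether sunflowers behave similarly, run several callers, each with mean posteriors and thresholded calls, and calculate wavelet correlations between maps before bringing in crossover rate. Base your account of selection on the scales where they agree. Keep the negative result provisional even if it recurs, since the callers may all miss the same short tracts.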